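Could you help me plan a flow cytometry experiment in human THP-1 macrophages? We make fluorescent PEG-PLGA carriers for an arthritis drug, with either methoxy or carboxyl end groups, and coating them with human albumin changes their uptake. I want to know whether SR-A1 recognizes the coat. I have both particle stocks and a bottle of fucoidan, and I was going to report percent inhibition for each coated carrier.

Give your uncoated stocks an equal place in the experiment. Saturating fucoidan can raise uptake of bare PEGylated polymersomes in serum-free RAW 264.7 cells, and such a rise can offset receptor blockade. Whether this extends to your cells and polymer is uncertain, so measure it before trusting percent inhibition.

1. For each end group, prepare four conditions: bare with vehicle, bare with fucoidan, coated with vehicle and coated with fucoidan. Include particle-free cells for each treatment, and repeat with independent differentiations.

2. Wash the cells and work without serum, which would otherwise coat your bare carriers.

3. Titrate fucoidan on both particle forms, including 2.5 mg/mL. Start with a 30-minute pretreatment and two hours of uptake. Inhibition may emerge only at saturation, so a negative at a low dose tells you little. Check viability and surface SR-A1 at the dose you choose.

4. Subtract the matching particle-free background. Within each replicate, compute R = median fluorescence with fucoidan / median fluorescence with vehicle.

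5. Test the coating-by-fucoidan interaction on log fluorescence. You can summarize it as R(coated)/R(bare), but this assumes equal enhancement of both forms and is not a validated measure of receptor-mediated uptake.

6. Read each coated response against its bare partner. If bare goes up and coated goes down, albumin recognition is supported. If bare goes up and coated holds steady, blockade may be concealed. If both go up alike, there is no evidence of recognition. If bare is unchanged, the ordinary reading of inhibition is reasonable.

7. Examine the adsorbed albumin by circular dichroism, since polarity does not reliably predict unfolding. Measure zeta potential too, because albumin could increase uptake of the carboxyl carrier simply by shielding its charge.

8. Before naming SR-A1, confirm its role with knockdown or a blocking antibody, as fucoidan binds other targets too.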